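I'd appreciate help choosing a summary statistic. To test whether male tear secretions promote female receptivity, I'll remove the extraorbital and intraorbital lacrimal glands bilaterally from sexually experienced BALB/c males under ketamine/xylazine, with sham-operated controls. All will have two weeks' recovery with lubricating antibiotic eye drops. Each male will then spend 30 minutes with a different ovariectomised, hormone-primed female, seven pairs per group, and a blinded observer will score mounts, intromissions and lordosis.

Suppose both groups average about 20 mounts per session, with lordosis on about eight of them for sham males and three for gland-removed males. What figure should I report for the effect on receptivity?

Report the lordosis quotient, which is the number of mounts eliciting lordosis divided by total mounts, times 100. Your figures give about 40% with sham males and 15% with gland-removed males, a reduction of 25 percentage points.

Calculate the quotient separately for each pair, then give the group means, the individual values and the difference with its 95% confidence interval. Your sample size is seven per group, because mounts within a session are not independent. An exact permutation or Mann–Whitney test on those quotients is suitable. The mean of the individual quotients may differ slightly from the figures calculated from average counts.

The quotient is the right measure because it expresses the female's response per opportunity. You might wonder whether gland removal leaves males stressed or sluggish, so that they simply court less. If that were driving the result, you would expect fewer mounts, yet both groups average about 20. The sham males also share the anaesthesia, surgery and eye drops, and two weeks allows recovery from the acute effects. Reduced male vigour is therefore an unlikely explanation for a drop of this size.

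Present mount and intromission counts alongside the quotient. With the numbers you describe, females were less receptive to males lacking lacrimal glands despite being mounted equally often, which supports a role for tear secretions.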